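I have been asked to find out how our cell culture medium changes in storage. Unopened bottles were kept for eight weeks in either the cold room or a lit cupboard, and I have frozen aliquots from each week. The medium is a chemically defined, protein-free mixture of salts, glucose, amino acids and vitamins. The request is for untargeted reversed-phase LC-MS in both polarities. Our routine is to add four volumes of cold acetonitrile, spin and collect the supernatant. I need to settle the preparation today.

Does anything need to happen before the acetonitrile goes in? With serum or plasma, I would first bring the sample to 1% formic acid by volume, because direct precipitation can give weaker, more variable signals. The likely explanation, though it is unproven, is that hydrophobic metabolites stay attached to carrier proteins and go down with the pellet unless acid frees them.

These bottles contain no protein, and they have never been exposed to cells or supplemented with serum. Nothing is there to carry metabolites into a protein pellet. Acid could also alter labile ingredients, which would confuse an experiment about degradation.

I will keep our routine. Each 50 µL aliquot gets 200 µL of cold acetonitrile, 30 seconds of vortexing and 30 minutes of chilling. I will spin at 16,000 × g for 15 minutes at 4 °C and collect the supernatant. Blanks and a pooled control will go through alongside, and I will randomize the injection order. If someone later sends serum itself, I will revisit the acid step.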